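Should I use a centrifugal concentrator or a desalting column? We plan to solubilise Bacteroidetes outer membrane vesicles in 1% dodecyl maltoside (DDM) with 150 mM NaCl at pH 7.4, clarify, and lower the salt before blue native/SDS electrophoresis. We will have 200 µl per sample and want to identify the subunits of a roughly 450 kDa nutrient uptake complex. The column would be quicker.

Either lowers salt, but your extraction also dissolves the material that housed your complex. When an unwanted substance is held in particles much larger than salt ions, a cleanup designed for small molecules sends it along with the product. Two methods can thus deliver the same buffer and quite different samples.

Here, vesicle lipid sits in detergent micelles, which stay in the supernatant and are likely to leave a desalting column beside your protein. Excess lipid may be why these extracts can smear. You could fix the salt and still miss subunits because their spots never line up.

Use the concentrator to wash the extract, which can considerably improve resolution. That is known from gel appearance in one species, and lipid removal itself remains unconfirmed. Choose regenerated cellulose with a 100 kDa cutoff, because tighter membranes hold back DDM's roughly 70 kDa micelles. Make each sample up to 2 ml with cold, low-salt native sample buffer containing 0.5% DDM. Reduce it to 200 µl again at around 3,000 × g, pausing to mix gently. Recheck the protein concentration, then add 0.5 µl of 5% Coomassie G-250 per 20 µl immediately before loading.

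On the first run, include equal amounts of unwashed extract and of extract given a further wash in 0.1% DDM. Settle on the least handling that aligns the subunits without splitting your complex.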